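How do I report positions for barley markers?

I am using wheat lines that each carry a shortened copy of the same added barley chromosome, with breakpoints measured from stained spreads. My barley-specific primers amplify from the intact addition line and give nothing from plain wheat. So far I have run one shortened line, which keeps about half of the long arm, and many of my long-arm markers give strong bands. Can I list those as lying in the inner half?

Run the other shortened lines first, and check that their losses nest. Sort them by remaining arm length and include several known distal markers. Whatever is missing from a longer arm must be missing from every shorter one. If a line reproducibly violates this for several markers, take your boundaries from the others. Otherwise, score normally. PCR detects barley sequence anywhere in the nucleus, including fragments a spread could miss. In wheat, limited evidence shows that 1AL6 keeps some distal markers lost from the longer 1AL3, so a band alone cannot prove an inner position.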